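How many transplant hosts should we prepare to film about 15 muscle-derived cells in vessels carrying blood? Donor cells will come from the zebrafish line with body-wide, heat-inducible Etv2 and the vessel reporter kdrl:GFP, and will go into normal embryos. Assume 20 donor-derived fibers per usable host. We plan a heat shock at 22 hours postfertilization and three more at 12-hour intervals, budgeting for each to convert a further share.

With H hosts, f donor fibers per host and a probability p that a fiber joins a functional vessel, the expected yield is N = Hfp. Therefore H = N/(fp), and the budget turns on p.

Treating four shocks as independent chances would give 1 − (1 − p)⁴, or nearly 4p. That assumption fails because muscle stops responding after about 30 hours. Worse, in whole embryos of the donor line, four shocks at this spacing eliminate the response that one produces. Whether grafts in normal hosts suffer the same loss is unsettled, but if they do, p falls to zero and extra hosts cannot compensate.

Use the single-shock value. In normal hosts shocked at 22 hours, roughly a quarter of donor fibers activate the reporter, but only a few percent join functional vessels. Your films require the latter. Taking p = 0.03 for planning gives H = 15/(20 × 0.03) = 25.

Prepare at least 25 usable hosts, plus spares. Shock them once at 22 hours for 30 minutes at 38.5°C, and rear them at 28.5°C.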